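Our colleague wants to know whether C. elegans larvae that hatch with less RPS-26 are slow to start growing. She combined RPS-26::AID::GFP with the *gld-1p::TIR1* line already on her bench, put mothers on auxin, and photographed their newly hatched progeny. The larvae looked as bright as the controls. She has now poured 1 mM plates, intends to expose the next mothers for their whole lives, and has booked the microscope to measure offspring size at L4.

Raising the dose and lengthening exposure is the usual response to weak depletion, but it assumes that the TIR1 source can do the job. With *gld-1p*, hatchling RPS-26 can remain unchanged even after lifelong maternal exposure to 1 mM. Resynthesis in maturing oocytes is one possible explanation, though nobody has settled it.

She should rebuild the strain with homozygous *sun-1p::TIR1*, which is expressed in both germline and early embryo. Mothers should grow auxin-free to L4 and then spend 24 hours on 250 µM IAA at 25°C.

Judging brightness by eye will not do, because the intended decrease is just 10-15%. She needs background-subtracted GFP divided by body area at hatching, normalized to the same strain without auxin. The evidence against *gld-1p* is limited, and quantifying her existing photographs this way would give her a check.

The L4 booking should also move. Protein and growth largely rebound within L1, so she should fit the slope of log volume about 2.5-6 hours after hatching. Any slowing could reflect reduced maternal loading, embryonic degradation or both.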